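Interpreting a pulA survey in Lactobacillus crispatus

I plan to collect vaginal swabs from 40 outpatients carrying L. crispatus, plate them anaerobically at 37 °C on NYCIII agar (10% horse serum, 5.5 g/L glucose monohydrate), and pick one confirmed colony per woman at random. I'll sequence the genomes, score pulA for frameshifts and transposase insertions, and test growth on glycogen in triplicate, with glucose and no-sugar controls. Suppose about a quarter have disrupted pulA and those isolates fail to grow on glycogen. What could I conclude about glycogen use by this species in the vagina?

The first question is whether the isolates represent the bacteria in the women. Culture could, in principle, favour pulA mutants that are spared the cost of making a large surface enzyme. However, turning a variant at 2% into a quarter of the colonies would require roughly a sixteenfold recovery advantage. NYCIII supplies glucose, so both types should form colonies, and direct plating with random picking gives faster growers little opportunity to displace others. A mutation arising during colony growth would also rarely dominate the sequence. Substantial enrichment is therefore unlikely.

The second question is what failure in pure culture means in the vagina. Growth on glucose but not glycogen shows that an isolate cannot use the intact polymer on its own. Vaginal fluid, though, contains host and bacterial enzymes that release maltose and related sugars, so such strains may still live on glycogen-derived carbon. A woman yielding a mutant may also carry strains with intact pulA, which a single colony cannot reveal.

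Provided that the intact isolates grow on glycogen, the supported conclusion is that direct glycogen use varies within vaginal L. crispatus, and that its loss is common and closely associated with pulA disruption. About a quarter of isolates from this population lack the ability, with a rough 95% interval of 13 to 41%. This fits PulA being the main enzyme for the species' own glycogen breakdown, while indicating that an individual strain can inhabit the vagina without it.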